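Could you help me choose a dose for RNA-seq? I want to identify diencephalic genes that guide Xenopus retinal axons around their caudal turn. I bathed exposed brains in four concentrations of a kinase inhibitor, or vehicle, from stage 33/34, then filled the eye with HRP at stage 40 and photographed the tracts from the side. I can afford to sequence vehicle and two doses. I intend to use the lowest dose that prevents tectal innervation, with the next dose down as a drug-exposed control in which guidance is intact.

Your intact-guidance control would be defined by tectal arrival in a bulk fill, where a fraction of the axons is enough to earn a pass. Many others could be stopped at the turn without altering angle or length. That dose might already change the genes you want, and you would discard them as side effects. Choose doses by how much tract continues past the turn.

1. Confirm that most vehicle axons have reached the tectum, because immature tracts taper anyway.
2. Use vehicle brains to define landmarks for the turn, what counts as an edge, and where measurement ends. Then conceal the dose labels.
3. In each well-filled brain, innervated or otherwise, measure the width at the turn at right angles to the axons (W1) and the greatest width beyond it (W2).
4. Calculate W2/W1. Enter zero when axons reach the turn and none continue. Count tracts that never get there separately, and note straying, loose bundling and wrong turns, which the ratio can miss.
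5. Compare each dose with vehicle siblings, expecting controls near 1. Aim for a few dozen brains per dose, spread over several clutches.
6. Examine the raw widths, since a broadened turn can mimic a stall and downstream spreading can mask one. Look for endings concentrated at the turn. If they lie all along the pathway, test for slow growth by fixing later.
7. Sequence the lowest dose giving clear, verified narrowing. Use a weaker dose as your control only if its ratios closely match vehicle and its tracts otherwise look normal.

Before paying for libraries, remember that the bath reached the axons too. Electroporate a dominant-negative form of the kinase into the brain, sparing the eye, and repeat the measurement. Similar narrowing supports sequencing the diencephalon. Collect tissue early, as cue transcripts such as sema3a and slit1 can fall within hours.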